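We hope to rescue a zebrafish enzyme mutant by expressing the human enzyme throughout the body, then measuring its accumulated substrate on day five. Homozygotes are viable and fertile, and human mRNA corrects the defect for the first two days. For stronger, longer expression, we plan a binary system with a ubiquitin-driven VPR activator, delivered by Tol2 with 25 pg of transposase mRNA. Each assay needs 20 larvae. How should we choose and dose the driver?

One would normally ask whether the human enzyme functions in fish, but your mRNA rescue settles that.

Going from a pulse of enzyme to a sustained supply means adding a second foreign protein, the activator, across the whole animal. When a delivery system carries its own toxicity, the individuals receiving the most treatment tend to be lost, and the treatment gets judged on those that received least.

For you, that would mean struggling to fill a pool of 20, probably with larvae making little enzyme. Substrate would stay high, and you might decide that rescue fails at later stages. Which driver does this can't be deduced from its strength or binding motif. It is simply a fact of zebrafish work that 15 pg of ubiquitous Gal4-VPR plasmid with transposase kills essentially every embryo by day five, while most tolerate QF-VPR. The difference implicates Gal4's DNA-binding domain, but the cause is unknown.

Use QF-VPR, with the enzyme and a fluorescent reporter under QUAS. It too is toxic in excess, so test 1, 3, 7.5 and 15 pg in your mutants, with transposase, using about 100 embryos per condition over three clutches. Include transposase alone and a frameshifted driver with transposase. Follow deformity and death to day five, and confirm enzyme activity in healthy fluorescent larvae. For each assay, inject 20 divided by the fraction that end up healthy and fluorescent, plus some spare. Should that fraction be tiny at every dose, more embryos won't save the design. Switch to a heat-shock promoter, beginning with one hour at 37°C from day two.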